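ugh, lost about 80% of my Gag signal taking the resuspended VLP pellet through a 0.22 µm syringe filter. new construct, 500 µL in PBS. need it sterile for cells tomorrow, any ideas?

Most likely the filter caught clumps from the pellet, with dead volume and binding adding to the loss at only 500 µL.

If you have unfiltered material, let it soften on ice for an hour or two, pipette gently and spin at 2,000 g for five minutes. Use a 4 mm low-binding PES or PVDF filter, prewetted with 0.1% BSA in PBS, and chase with 100 µL buffer. A 0.45 µm filter recovers more and usually suffices for short cell assays, though it isn't strictly sterilising. Heavy Gag loss in the spin suggests aggregation, possibly from the new construct.

If it's all filtered, use the remaining 20% on fewer, smaller wells. Backflushing may recover some, but it won't be sterile. Next time, filter the medium before pelleting and work aseptically afterwards.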